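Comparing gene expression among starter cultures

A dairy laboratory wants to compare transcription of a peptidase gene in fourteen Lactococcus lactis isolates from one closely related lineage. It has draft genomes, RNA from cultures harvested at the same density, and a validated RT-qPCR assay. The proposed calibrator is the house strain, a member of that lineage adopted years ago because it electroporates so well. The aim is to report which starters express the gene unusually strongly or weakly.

First establish whether the calibrator is typical. Strains that transform easily may lack a restriction-modification system, and with it a methylase that can influence transcription. Because these systems are often mobile, close kinship is no guarantee. In group B Streptococcus, about 91% of CC17 isolates carry SagCOH1II, which blocks transformation and raises nanR transcription through methylation. The convenient strain BM110 lacks it and expresses nanR like a deletion mutant.

Compare intact restriction-modification genes across the house strain and the starters. Confirm differences with an enzyme blocked by the relevant methylation, which should cut only noncarrier DNA. Then look for the recognition motif just upstream of the peptidase gene. Set dilutions from a cDNA series on one carrier and one noncarrier, include both in every run, and compare normalized expression by carriage, with isolates as replicates.

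The streptococcal example does not predict the outcome here. Methylation can raise or lower expression, and often does neither. If all strains share the same active systems, this bias is absent and the house strain can serve.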